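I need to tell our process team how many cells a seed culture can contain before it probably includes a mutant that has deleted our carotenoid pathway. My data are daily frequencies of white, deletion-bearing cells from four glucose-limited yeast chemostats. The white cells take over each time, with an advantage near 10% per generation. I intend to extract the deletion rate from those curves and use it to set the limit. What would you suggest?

Get that rate by fitting a stochastic chemostat model that includes start-up, glucose-dependent growth, and continuous division and washout. With s near 0.1, Wright–Fisher recovers the advantage but overstates the rate about three- to fivefold, despite a good fit and matched effective population size. Expect its credible region to miss the truth and your seed limit to come out severalfold too small. Alternatively, fit Wright–Fisher to chemostat simulations with known rates and divide out the bias you find. Either estimate is model-dependent, so leave a margin and plate some seed cultures to check.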